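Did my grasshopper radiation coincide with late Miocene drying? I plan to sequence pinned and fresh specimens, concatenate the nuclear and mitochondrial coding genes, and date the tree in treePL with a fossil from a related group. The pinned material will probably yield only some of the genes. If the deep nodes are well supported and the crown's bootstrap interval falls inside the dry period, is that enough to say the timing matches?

A date like yours comes at the end of a chain. Reads become genes, a completeness rule decides which specimens stay, alignments yield branch lengths, and treePL converts those into time. Bootstrapping resamples the finished alignment, so every replicate inherits the same earlier choices.

That matters in at least one plant family dated with treePL and a lone external fossil. There, analyses of the same reads differ by some 15–20 million years with almost the same backbone, and stricter filtering of incomplete mitochondrial samples alone takes nearly a third off the crown age. Whether grasshoppers behave this way is an open question, but your climatic window is narrow enough to make checking worthwhile.

1. Date the nuclear and mitochondrial genes separately, because their trees and ages may disagree.
2. Wherever recovery is patchy, build datasets requiring roughly 15%, 50% and 80% of genes per specimen. Date and bootstrap each, noting which species remain. The strictest may cost you over half of them, and no threshold is known to give the truest age.
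3. Align a manageable set of genes with and without a codon-aware method, keeping the species that define the crown and the fossil's node. Estimate branch lengths on one fixed topology, and date both with the same settings.
4. If those ages differ by more than the interval you intend to publish, look through the alignments and try dating the whole dataset both ways. If they agree, carry one alignment forward.
5. In either case, re-date one tree over reasonable smoothing values and calibration bounds.
6. List each age with its interval, and give the spread for any choice that shifts it. If none does, say the age is stable to those choices.

Claim a match in timing if the whole spread lies within the dry period. If it crosses the boundaries, report the timing as unresolved.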